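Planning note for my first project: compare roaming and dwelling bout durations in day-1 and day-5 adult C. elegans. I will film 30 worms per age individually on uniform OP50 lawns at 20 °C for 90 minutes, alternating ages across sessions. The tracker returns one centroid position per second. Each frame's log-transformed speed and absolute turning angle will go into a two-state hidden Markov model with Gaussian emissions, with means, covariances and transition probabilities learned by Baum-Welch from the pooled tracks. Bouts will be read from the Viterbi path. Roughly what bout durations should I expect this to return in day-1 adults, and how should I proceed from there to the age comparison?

Roaming and dwelling typically last minutes, with dwelling often the longer. Recovering those durations requires the model's two states to correspond to those behaviors, but Baum-Welch simply finds the split that best explains the frames, treating them as independent within each state.

Consider a dwelling worm sampled once per second. It creeps forward for a few seconds, pauses, reverses and creeps again. During pauses, centroid jitter produces tiny speeds and nearly random angles, and the logarithm spreads those speeds far from the rest. Forward creeping, meanwhile, resembles slow roaming. The best split may well be moving versus paused, cutting straight through dwelling. Brief reversals can fragment roaming too.

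Viterbi decoding offers little protection, because its switching penalty is learned from the same data. If pauses last five seconds, the fitted self-transition probability will be near 0.8, giving a mean duration of 1/(1 − 0.8), or five frames. A five-minute state needs about 0.997. More worms would only estimate the wrong split more precisely. Older worms that crawl more slowly and pause more could then appear to have different bout durations with no change in roaming or dwelling.

The recording design is otherwise reasonable. Uniform lawns and alternating sessions address food and session effects, and 90 minutes accommodates bouts of several minutes, although the first and last are censored.

As written, the analysis will probably return bouts of seconds to a few tens of seconds, an estimate from the movement timescales, and these should not go into the age comparison. Instead, average speed and absolute turning over 10-second windows and refit with strongly persistent transitions. Check the resulting paths against a few blind, hand-scored tracks from each age, allowing age-specific emissions if slow day-5 roaming is mislabeled. Once they agree, compare durations with the worm as the replicate, retaining censored bouts in the survival analysis.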